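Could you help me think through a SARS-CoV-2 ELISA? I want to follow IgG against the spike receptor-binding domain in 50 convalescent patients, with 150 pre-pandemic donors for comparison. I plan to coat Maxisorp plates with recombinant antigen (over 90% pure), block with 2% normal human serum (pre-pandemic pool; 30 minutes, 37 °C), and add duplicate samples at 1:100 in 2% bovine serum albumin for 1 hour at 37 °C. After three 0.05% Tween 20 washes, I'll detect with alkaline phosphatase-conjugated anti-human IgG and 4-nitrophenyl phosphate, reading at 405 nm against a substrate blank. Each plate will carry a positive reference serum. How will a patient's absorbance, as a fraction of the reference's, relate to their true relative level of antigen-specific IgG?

I'll follow an IgG molecule through this plate, starting with one in the blocking solution. Serum contains roughly 10 mg/ml IgG, so a 2% solution holds about 200 µg/ml. For 30 minutes at 37 °C, that molecule encounters vacant Maxisorp, a surface designed to bind immunoglobulin. It competes with albumin, but many like it stick, and Tween washes won't remove most of them. When the anti-human IgG conjugate arrives, it recognises this molecule just as it does a patient's antibody. Being pre-pandemic makes no difference.

Is there enough to matter? Each well receives roughly 20 µg of blocking IgG per 100 µl, and even a few nanograms retained can give a substantial signal. The antigen coat occupies some of the surface, but whatever needs blocking is available to this IgG. I expect a large background, which the substrate blank cannot subtract.

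Next I follow a patient's IgG. It might stick non-specifically too, but it arrives at 1:100 in excess albumin, onto a surface already blocked. That contribution should be much smaller, and the pre-pandemic donors would ordinarily account for it. Specific antibody should still bind its antigen, adding signal on top of the background.

The measured fraction therefore becomes (background + patient signal) divided by (background + reference signal). As an illustration, with a background of 1.0 and a specific reference signal of 1.0, a patient at a true 20% reads 60%, and a negative donor reads 50%.

So I expect the fractions to be compressed towards one, with weak patients overestimated, those above the reference underestimated, and declines over time flattened. Ranking may survive unless the signal saturates. I would block with IgG-free bovine serum albumin or casein, confirm low background in blocked wells given conjugate but no sample, and read relative levels from a dilution curve of the reference.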